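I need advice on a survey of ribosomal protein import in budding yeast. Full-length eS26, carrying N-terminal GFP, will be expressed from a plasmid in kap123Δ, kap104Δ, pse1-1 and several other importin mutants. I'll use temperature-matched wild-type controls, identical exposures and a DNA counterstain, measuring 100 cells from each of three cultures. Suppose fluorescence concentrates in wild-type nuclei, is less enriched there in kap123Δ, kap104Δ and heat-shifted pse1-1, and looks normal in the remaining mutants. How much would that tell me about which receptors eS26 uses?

Nuclear enrichment reflects the balance of import, retention, export and degradation. Native eS26 ends up mostly in cytoplasmic ribosomes, so a fusion that concentrates in nuclei probably represents largely unassembled protein. That pool can still report import, which precedes assembly.

GFP is about twice the size of eS26 and could obstruct an importin-binding site. To invalidate the positive results, however, it would have to redirect the protein to receptors that native eS26 does not use. GFP alone does not appreciably concentrate in nuclei, so wild-type accumulation that is sensitive to particular importins argues that the eS26 targeting signal remains accessible. An artificial route is unlikely.

Indirect effects deserve more weight. Kap123 and Pse1 carry other ribosomal proteins and assembly factors, while Kap104 carries mRNA-binding proteins and its deletion severely impairs growth. These mutations could alter the fusion's synthesis, turnover or nuclear retention, which temperature matching would not correct. Such changes could explain a modest decrease in an individual strain, especially kap104Δ. Normal enrichment in the other mutants argues against a general consequence of sickness, provided that some grow comparably poorly. Comparing nuclear-to-cytoplasmic ratios at similar total fluorescence, with an immunoblot to check for free GFP, would address expression and cleavage.

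Redundancy limits the negative results. Small, basic ribosomal proteins commonly use several importins, so losing a minor carrier could leave localisation unchanged. The same overlap would explain why each affected mutant retains some enrichment.

The pattern would therefore be good genetic evidence that Kap123, Kap104 and Pse1 contribute to eS26 nuclear accumulation, most likely as overlapping import receptors. It would not rank their shares of transport, exclude the other importins or establish direct carriage. Binding of purified eS26 to each candidate, with a test of release by RanGTP and an unaffected importin for comparison, would be the appropriate next step.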